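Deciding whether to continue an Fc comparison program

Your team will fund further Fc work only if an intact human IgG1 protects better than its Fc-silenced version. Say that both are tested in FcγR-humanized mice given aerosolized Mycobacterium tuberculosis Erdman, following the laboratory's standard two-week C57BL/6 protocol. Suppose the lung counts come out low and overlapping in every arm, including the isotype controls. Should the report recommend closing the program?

Look at the controls before drawing that conclusion. To show that an Fc contributes to protection, the assay must first be able to show protection. Humanized mice left untreated have a smaller lung burden than wild-type mice two weeks into infection, although they are level by week four. The inherited endpoint may thus have left too little range to separate the arms.

To assess this, divide the control geometric mean by the fold reduction you expect. If the answer approaches your detection limit, or the scatter would swamp such a change, the run cannot settle the funding question. Day 14 is not necessarily unusable, but your own humanized counts have to support it.

If they do not, repeat with about 18 CFU and a harvest near day 21. Administer 50 μg of the appropriate antibody intraperitoneally one day before the aerosol and again on day 10. Add a human IgG1 P1AM25 arm, which should bring lung CFU down by around one log, and compare the intact and silenced versions directly on log lung counts.

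Keep the program open for now, and base the funding decision on the three-week lungs.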